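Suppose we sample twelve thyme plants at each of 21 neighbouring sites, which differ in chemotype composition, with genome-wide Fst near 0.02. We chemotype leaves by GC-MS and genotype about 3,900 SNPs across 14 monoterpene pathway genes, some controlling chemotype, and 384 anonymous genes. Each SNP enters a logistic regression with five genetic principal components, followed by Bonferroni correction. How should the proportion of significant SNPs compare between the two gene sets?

If I imagine this comparison misleading me despite clean chromatograms and good genotyping checks, I first suspect leftover ancestry. Sites differ in chemotype, so an allele that happens to be common at phenolic sites could look associated, and five principal components cannot describe every difference among 21 sites.

How large would that have to be? Bonferroni correction over 3,900 SNPs demands p below about 1.3 × 10⁻⁵, or a chi-square near 19. With Fst at 0.02 and twelve plants per site, I roughly estimate inflation of 1.2 to 1.5 before any adjustment, even if chemotype clusters strongly by site. That could let through a few false hits, perhaps ten or so at worst, and the components should reduce it. It would also affect both gene sets, so it would hardly concentrate hits in the pathway genes. The opposite worry, that the components absorb the real signal, seems small provided they mostly reflect the anonymous genes.

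I also wonder about linkage. SNPs within a gene travel together, so one causal variant can make many neighbours significant. That affects the size of the enrichment and means I cannot count each hit as an independent discovery, but those SNPs would still be marking a real chemotype locus. Meanwhile, thyme chemotypes depend on a few loci of large effect, which 252 plants should be enough to detect for the common chemotypes.

I therefore expect a much higher proportion of significant SNPs in the 14 pathway genes, clustered in those that control chemotype, with the proportion in the 384 anonymous genes close to zero. Many pathway SNPs will still be nonsignificant, and the exact ratio will depend on allele frequencies and linkage. Residual structure is unlikely to change that result.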